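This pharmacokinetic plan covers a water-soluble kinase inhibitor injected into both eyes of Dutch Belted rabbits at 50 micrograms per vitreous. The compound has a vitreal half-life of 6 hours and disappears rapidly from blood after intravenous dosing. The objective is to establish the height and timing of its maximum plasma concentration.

Two predictions will be prepared: direct absorption, and absorption through a transit compartment emptying at roughly the vitreal rate, varied threefold each way. Departure from the vitreous need not mean arrival in blood, so direct absorption may predict a peak near 2 hours that actually comes around 10 or later. Laboratories disagree, so both possibilities will be tested with closely spaced samples from 0.5 to 24 hours and a tail to 36. With vitreal and systemic constants locked, the transit constant will be fitted to post-injection plasma, and both curves compared on rise, peak and tail.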